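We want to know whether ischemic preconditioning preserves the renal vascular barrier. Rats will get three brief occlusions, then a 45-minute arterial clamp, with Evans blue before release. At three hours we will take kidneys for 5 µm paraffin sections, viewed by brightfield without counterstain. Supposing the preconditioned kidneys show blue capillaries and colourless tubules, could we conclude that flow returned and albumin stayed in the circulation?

Half of that claim relies on an absence of colour in a thin, processed specimen. Absence is informative only if the substance would have shown, and pigment can escape notice in such material, perhaps because so little lies in the light path or because solvents strip it.

Badly leaking rat kidneys can give exactly the picture you describe, even when they are dark blue at harvest. You could credit preconditioning with protection it never gave.

Conclude only that blood entered the blue vessels after injection. To learn where albumin went, immunostain adjacent sections for it, starting at 1:1000 overnight at 4 °C, with peroxidase quenched before DAB detection and no-primary controls on injured tissue. Compare preconditioned, clamp-only and sham rats. Claim protection if preconditioning lowers the percentage of albumin-positive tubules in reperfused regions, supported by paler cut surfaces and less kidney weight gain.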